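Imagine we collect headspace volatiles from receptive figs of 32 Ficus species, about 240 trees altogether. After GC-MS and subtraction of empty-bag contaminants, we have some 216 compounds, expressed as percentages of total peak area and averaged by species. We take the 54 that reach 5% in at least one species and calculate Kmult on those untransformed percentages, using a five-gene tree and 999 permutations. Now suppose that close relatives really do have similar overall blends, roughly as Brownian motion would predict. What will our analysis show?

A receptive fig enclosed for sampling goes on respiring and emitting scent, while the bag may warm and grow humid. Warming shifts release rates, handling can add green-leaf volatiles, and an empty bag corrects for neither. However, the major change in scent follows pollination or ageing, generally over many hours to days, so an unpollinated fig should remain receptive through an ordinary collection. To erase the signal, these disturbances would have to rival the differences between species. With seven or eight trees averaged per species, they are more likely to add modest noise, which lowers Kmult somewhat.

Once trapped and measured, a molecule faces the 5% filter. Discarding 162 of 216 compounds sounds as though it could misrepresent the blend, but Kmult is built from squared differences summed across compounds, and on untransformed percentages the abundant ones dominate those sums. As a rough illustration, a major compound with a between-species standard deviation of 10 percentage points contributes a variance of 100, while a minor one with a standard deviation of 0.3 contributes 0.09. All 162 such minor compounds together would contribute about 15, against a likely total of several hundred or more. The filter also retains anything abundant in even one species and takes no account of relatedness. The 54 compounds should therefore give nearly the same statistic as all 216.

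Under the stated supposition, the analysis should show significant phylogenetic signal, with Kmult in the neighbourhood of 1, probably somewhat below it because species means and branch lengths are estimated with error. Thirty-two species should give good power, so the permutation p value is likely to be well below 0.05 and may reach its floor of 0.001. That result would fairly describe the overall proportional blend, which is dominated by its major components.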